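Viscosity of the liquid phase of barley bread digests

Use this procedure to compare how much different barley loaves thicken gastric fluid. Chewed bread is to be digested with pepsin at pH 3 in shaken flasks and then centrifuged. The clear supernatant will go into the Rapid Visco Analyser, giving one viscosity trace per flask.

1. Confirm what will enter the cup. When whole chewed cereal is digested inside this instrument, the paddle drags the mass around the smooth cup and mixes it poorly. That behaviour, reported only in passing, calls for a pilot check and, if a lump rides the paddle, wall baffles. Here the solids stay in the centrifuge tube, so there is nothing to drag.

2. Draw off the supernatant without disturbing the pellet, because the measurement concerns the liquid alone.

3. Load the same volume each time into the ordinary smooth cup, with the standard paddle. Fill level affects the torque, and baffles would change the geometry for no benefit.

4. Keep temperature, stirring speed and the delay after digestion the same for every sample, since each can affect the viscosity of a cereal extract.

5. Run a blank of digestion fluid, so that you can see whether the extracts read clearly above it.

6. Compare the loaves by their steady readings in the unmodified cup, and report these as supernatant viscosities.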